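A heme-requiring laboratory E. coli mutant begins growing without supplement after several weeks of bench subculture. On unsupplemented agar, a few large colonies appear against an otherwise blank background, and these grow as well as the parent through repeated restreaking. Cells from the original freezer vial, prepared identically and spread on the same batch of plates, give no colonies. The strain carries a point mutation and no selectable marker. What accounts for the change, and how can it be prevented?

The likeliest explanation is reversion, or possibly a suppressor mutation, enriched by weeks of subculture because heme-independent cells outgrow the mutant. Discrete, stable colonies and the blank freezer control rule out heme in the plates. Contamination is also possible in an unmarked strain.

Sequence the locus from a few colonies. Retention of the mutation indicates suppression, while wild-type sequence means reversion or contamination, which other strain traits may distinguish.

Discard the bench line and restart each experiment from frozen stock, keeping passages minimal. Supplement generously with fresh, light-protected supplement to reduce the revertants' advantage, and plate washed cells on unsupplemented agar with every experiment. For a lasting fix, use a marked deletion, which cannot simply revert, remembering that K-12 strains need a heme uptake system or permeability mutation to use hemin.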